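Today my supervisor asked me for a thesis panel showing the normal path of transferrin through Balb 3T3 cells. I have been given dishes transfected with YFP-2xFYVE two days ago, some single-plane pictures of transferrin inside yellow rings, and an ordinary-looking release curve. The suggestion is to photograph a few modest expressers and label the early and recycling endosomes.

Those rings make me doubt that these cells can illustrate the normal path. Expressed 2xFYVE masks PI3P, with much the same consequence as blocking its synthesis by Vps34. Transferrin gathers in enlarged early endosomes, Rab11a scatters, and the pericentriolar compartment disappears. Release keeps its usual pace, so the curve cannot reassure me. Nor can modest expression, which can also abolish the central transferrin pool.

My main decision is therefore to make the panel from untransfected cells. After 45 minutes with labelled transferrin, I will fix them and stain endogenous EEA1 and Rab11a, pairing Rab11a with γ-tubulin on a sister coverslip. I will acquire stacks so that I catch clusters beneath the nucleus. I expect roughly half the Rab11a to sit beside the nucleus.

To learn whether the existing dishes are usable, I will compare their Rab11a clustering and transferrin overlap, across brightness levels, with YFP alone and the double C215S mutant. Untransfected cells given 3 µM VPS34-IN1 for an hour will show me what dispersal looks like, provided EEA1 has left their endosomes.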